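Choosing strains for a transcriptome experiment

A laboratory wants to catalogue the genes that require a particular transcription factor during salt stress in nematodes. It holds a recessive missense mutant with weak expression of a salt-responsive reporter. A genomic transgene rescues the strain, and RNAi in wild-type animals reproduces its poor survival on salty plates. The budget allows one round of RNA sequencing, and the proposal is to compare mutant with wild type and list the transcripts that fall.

Before sequencing, knock down the factor in the mutant itself. Include wild type and empty-vector controls, confirm depletion, and read the reporter separately from survival. If the reporter recovers, the mutant protein is holding expression down, and the proposed catalogue could include genes whose basal expression needs no help from the factor.

This can happen when a factor represses until a signal makes it an activator. A variant trapped in the first state may be recessive and rescuable. Both that variant and depletion prevent induction, so survival on salt makes them look alike.

Build the catalogue from nulls, preferably two independent ones, and wild type, each with and without salt. Genes that lose induction in the nulls require the factor, directly or indirectly. Basal decreases confined to the missense strain point to that protein's abnormal activity.

How often alleles behave this way is unknown, as the evidence rests on one gene. Treat this one as a loss of function if verified knockdown fails to revert it and no readout is worse than the null's.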